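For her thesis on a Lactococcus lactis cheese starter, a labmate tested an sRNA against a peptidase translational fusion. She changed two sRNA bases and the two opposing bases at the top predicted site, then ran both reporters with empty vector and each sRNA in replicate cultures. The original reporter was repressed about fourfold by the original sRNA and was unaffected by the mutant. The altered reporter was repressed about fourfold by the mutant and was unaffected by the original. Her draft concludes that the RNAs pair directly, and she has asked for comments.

Her conclusion is sound. Repairing only the top predicted site can mislead when the same sRNA bases also pair elsewhere on the message. In that situation, the mutant sRNA fails to regain full repression, or the original sRNA keeps acting through the untouched site. Her altered reporter shows neither sign. It responds fully to the mutant and escapes the original, so changing this one site was enough to switch specificity.

She can finish the analysis in the ordinary way.

1. She should draw the predicted duplex and mark the two changed positions on each strand. This lets readers see which combinations are matched and whether the changes spare the Shine-Dalgarno core and start codon.

2. She should calculate fold repression as activity with empty vector divided by activity with sRNA, using each reporter's own empty-vector value. Leader changes can move basal expression, so a shared baseline could distort the comparison.

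3. She should show the activities for all six combinations, with the variation between cultures. The empty-vector values will let readers confirm that both reporters are expressed well above background.

4. She should present the four repression ratios together. Both matched combinations repress, and both mismatched combinations give ratios near one. The mutant sRNA's activity on its matching reporter also shows that the mutation did not simply destroy the molecule.

5. She should state that the sRNA represses the fusion by pairing at this site. The experiment does not measure how many sRNA molecules bind or establish every base pair in the drawing, so the text should claim neither.

A gel shift could add evidence of binding between the purified RNAs if she wants it. She has no failed rescue or leftover repression to explain, however, and needs no search for extra sites or further reporter constructs to support her claim. The draft can go forward.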